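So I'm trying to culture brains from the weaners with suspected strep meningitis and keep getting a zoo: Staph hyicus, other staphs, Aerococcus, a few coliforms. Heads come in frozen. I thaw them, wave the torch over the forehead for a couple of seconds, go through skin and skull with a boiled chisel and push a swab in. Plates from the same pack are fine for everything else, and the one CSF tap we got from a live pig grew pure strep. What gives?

You're almost certainly carrying skin flora in on the chisel. A brief flaming won't sterilise skin, and thaw fluid spreads contamination. Freezing may also cost you some strep.

1. Get heads chilled and within 24 hours, from untreated pigs. Thaw any frozen ones in the fridge.
2. Clean the forehead, wipe with 70% alcohol, let it evaporate and move the bottle and wipes away before flaming. This should reduce skin flora, but expect survivors.
3. Skin the skull, sear the bone thoroughly and lift the cap with sterile tools.
4. Open the dura with fresh instruments and swab the meninges and a lateral ventricle, avoiding the bone edges.
5. Plate on blood agar and Columbia CNA at 37 °C in 5% CO2 for 48 hours.

Swabbing the untreated skin alongside should reveal the same zoo. Track your proportion of mixed cultures to check the changes help. On intact carcasses, aspirating CSF through the disinfected, seared atlanto-occipital site is easier. If culture still fails, try Streptococcus suis PCR on cleanly collected meninges.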